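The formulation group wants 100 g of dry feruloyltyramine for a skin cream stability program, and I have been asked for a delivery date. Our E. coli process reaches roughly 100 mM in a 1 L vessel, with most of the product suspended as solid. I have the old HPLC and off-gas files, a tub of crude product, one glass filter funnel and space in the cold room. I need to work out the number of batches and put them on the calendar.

My first decision is to run every batch without seeds and filter each as soon as it ends. At about 31 g per liter, four batches should cover the order, but only if I can collect the solid.

Two shortcuts tempt me. One is to spoon in crude product to get orderly crystal growth. That would hold dissolved product down, but it risks a blocked funnel while giving no more product and leaving the early respiratory slump. The other is to pool the broths for one filtration day. After more than two days at 4 °C, they would be considerably harder to filter.

Each slot therefore starts with growth and enzyme expression in defined salts medium at pH 7, reaching OD600 50–75. I then feed at 24 °C, using 5 mM/h ferulic acid and 5.5 mM/h tyramine, so I must allow about a day for conversion. Feeding faster to save time could kill the run.

I will let dissolved product reach its peak of up to about 2 mM and drop back. If carbon transfer halves for a few hours, I keep going. If it remains low and substrates accumulate, I ease off the feed, or harvest if we are near the end.

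To know how much I ought to collect, I will assay broth dissolved in pH 11 buffer and deduct what is in the supernatant. The same day, the broth goes through the 16–40 µm sinter under vacuum, followed by two 30 mL rinses with 2% HCl and drying. I will assay the filtrate and count only dry weight multiplied by mass purity, since a clean chromatogram can hide salts.

I will promise a date after timing batch one. The warning about seeds is not firmly established, so if that batch filters badly, I could test a smaller dose alongside an unseeded repeat, comparing speed and recovery.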